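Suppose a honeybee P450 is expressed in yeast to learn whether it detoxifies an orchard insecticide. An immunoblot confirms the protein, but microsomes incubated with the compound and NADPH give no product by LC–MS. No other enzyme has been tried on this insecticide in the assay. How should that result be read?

Detection requires that product forms, reaches the sample and exceeds the detection limit. Each requirement depends on the assay as well as the enzyme, so a blank alone cannot establish inactivity. With yeast-expressed plant P450s, microsomes can miss pinoxaden oxidation that cultures reveal, while nicosulfuron can do the opposite. For a bee enzyme, that is a risk to check. Only a positive control on this insecticide would validate your assay. Lacking one, feed the compound to induced cells for 24 hours and compare their medium with an empty-vector culture's before judging the enzyme.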